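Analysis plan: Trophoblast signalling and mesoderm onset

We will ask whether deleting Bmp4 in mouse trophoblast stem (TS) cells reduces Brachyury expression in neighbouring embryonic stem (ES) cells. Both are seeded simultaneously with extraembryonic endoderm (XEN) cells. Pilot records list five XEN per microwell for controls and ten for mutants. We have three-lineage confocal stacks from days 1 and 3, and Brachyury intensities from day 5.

Match both genotypes at about five XEN per microwell, with equal ES and TS inputs, before comparing Brachyury. XEN outcompetes TS for the ES surface, so ten cells can enclose ES early and block TS contact, which could mimic a signalling defect. For each genotype, report how often ES touches TS with XEN around both, then compare expression within those structures. An intact coat alone does not qualify. Because support for this dose effect is limited and varies among labs, also score contact in control aggregates seeded with five and ten XEN.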